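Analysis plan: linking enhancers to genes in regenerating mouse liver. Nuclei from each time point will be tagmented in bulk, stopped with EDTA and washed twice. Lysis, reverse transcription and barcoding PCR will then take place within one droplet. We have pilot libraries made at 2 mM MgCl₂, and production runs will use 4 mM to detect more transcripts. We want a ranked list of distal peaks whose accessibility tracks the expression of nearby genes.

Tagmented nuclei will be lysing in 4 mM magnesium. EDTA and washing apparently leave some Tn5, which can reactivate and cut released DNA, and free adapters, which can prime amplification. RNA improves, but the ATAC fraction of reads in peaks (FRiP) falls, weakening the correlations we intend to rank. We will therefore settle the chemistry first.

1. Keep 4 mM MgCl₂. Before encapsulation, supplement the master mix with 1 µM decoy duplex that our primers cannot amplify and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, both final in the droplet.
2. Because the rescue was measured in fibroblasts, verify it in liver. Divide one preparation among 2 mM, 4 mM alone, and 4 mM with decoy, blocker or both.
3. At matched depth, require FRiP near the 2 mM value and RNA UMIs per nucleus at the 4 mM level.
4. Remove cross-modality reads using the constant sequence after the barcode. A low count does not exclude genomic background.
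5. Run production samples, then rank peak–gene correlations, adjusting for depth and cell type.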